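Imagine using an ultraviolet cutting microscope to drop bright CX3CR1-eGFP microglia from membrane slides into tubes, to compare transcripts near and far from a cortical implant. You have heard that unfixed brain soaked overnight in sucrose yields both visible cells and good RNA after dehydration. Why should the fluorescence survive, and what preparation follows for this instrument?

Work backwards from the reads. Each comes from RNA in a cell that someone recognised in a dry section, so one preparation must deliver both visibility and intact RNA. Aldehydes secure the first, generally at the expense of the second. Plain freezing protects RNA but often leaves faint cells.

Sucrose-treated, unfixed cortex meets both requirements: bright microglia can be distinguished after ethanol and xylene, and sections have an RNA integrity number (RIN) above 8. It is tempting to credit the sugar with retaining eGFP, but that does not follow from visibility alone, as a strong reporter plunged directly into ethanol may be doing much of the work.

Therefore reproduce the whole sequence. With RNase-free solutions, perfuse 20 ml of PBS and 20 ml of 20% sucrose, immerse overnight in 30% sucrose, and freeze in −40 °C isopentane. Take 8-µm sections directly from the freezer through graded ethanol and xylene, then vacuum-dry for at least an hour.

Finally, selection happens on dry tissue, so judge it dry. Run one brain on your membrane slides, and adopt the preparation if cells are distinct at 20× and RIN reaches about 8.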